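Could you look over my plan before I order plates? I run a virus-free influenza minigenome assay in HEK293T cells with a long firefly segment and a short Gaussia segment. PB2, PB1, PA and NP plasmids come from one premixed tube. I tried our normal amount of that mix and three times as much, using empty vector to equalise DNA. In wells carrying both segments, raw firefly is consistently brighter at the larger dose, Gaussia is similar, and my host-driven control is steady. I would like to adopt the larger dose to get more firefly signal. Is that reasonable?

Yes, adopt it. An apparent improvement can mislead when polymerase is raised without NP, because the normalised firefly/Gaussia ratio may climb while actual light output falls. Your premix raises all four plasmids in proportion, so you have not created that imbalance. You have also seen the gain directly, in raw firefly from wells containing both segments. Prepare one batch of the mix, use the larger dose throughout, and keep equalising DNA with empty vector. Report the gain as mean firefly at the new dose divided by mean firefly at the old dose.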